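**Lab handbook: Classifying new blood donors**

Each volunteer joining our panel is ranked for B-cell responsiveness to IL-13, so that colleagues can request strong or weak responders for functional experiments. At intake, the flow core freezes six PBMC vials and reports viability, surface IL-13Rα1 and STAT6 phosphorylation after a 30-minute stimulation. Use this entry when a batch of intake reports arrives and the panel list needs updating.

Neither the receptor stain nor the phosphorylation value separates full-length IL-13Rα1 from its truncated LOR1a isoform. This donor-variable form signals to STAT6 but restrains later responses, so intake reports can flatter poor responders.

1. Negatively select B cells from one vial, to leave them free of bound selection antibodies.
2. Set up one culture with 20 ng/mL IL-13 and one without. The untreated partner is essential because CD23 on freshly isolated cells is inconsistent and fades rapidly.
3. Stain both for viability, CD19 and CD23 at 24 hours, allowing time for protein induction.
4. **Rank by treated minus untreated percent CD23-positive among live B cells.** This captures what the signal accomplished. Reduce the dose if nearly all cells are positive, since saturation hides differences.
5. Record pSTAT6 beside the rank. A high value without induction suggests a downstream block, whereas two low readings may indicate unhealthy cells.
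6. Verify the top and bottom donors with another thaw, because the evidence behind this procedure is limited. Do not treat ranks as predictions of allergy or IgE secretion.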